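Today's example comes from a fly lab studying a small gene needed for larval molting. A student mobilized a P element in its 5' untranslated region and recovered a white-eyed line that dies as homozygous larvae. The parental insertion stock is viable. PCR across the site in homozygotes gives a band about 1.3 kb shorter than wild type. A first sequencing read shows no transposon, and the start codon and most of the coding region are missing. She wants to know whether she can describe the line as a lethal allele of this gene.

Before we give her more work, ask whether anything here is unexplained.

An excision line needs a wide search when it has a phenotype but no obvious deletion, or when you intend to use it as a precise excision control. A chromosome can lose the element, read perfectly at the insertion site, and still carry an indel of a few bases 1 to 2 kb away. Nobody knows how often that happens, but a short amplicon cannot see it. For those lines, you sequence the whole gene and several kilobases around the site against the parental chromosome.

Now look at her read. The start codon and most of the coding region are gone. She already has a lesion sufficient to destroy the gene's function, so ordinary breakpoint sequencing and rescue are the right approach.

First, she makes fresh DNA from homozygotes, picking nonfluorescent embryos from a stock with a GFP balancer. Second, she repeats the PCR and sequences the junction from both directions. Third, she aligns the reads with the parental sequence and records both breakpoints, along with any extra bases between them. Fourth, she checks the annotation to see exactly what has been removed and whether the deletion touches a neighboring gene.

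Fifth, she crosses the line to a deficiency spanning the locus. If the lethality maps there, offspring carrying the excision over the deficiency should die. Finally, she introduces a wild-type transgene and asks whether it restores viability. That is the step that ties the deaths to this particular gene.

If those tests agree, she can report a lethal deletion allele and give its coordinates. She has no reason to sequence kilobases of flanking DNA first.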